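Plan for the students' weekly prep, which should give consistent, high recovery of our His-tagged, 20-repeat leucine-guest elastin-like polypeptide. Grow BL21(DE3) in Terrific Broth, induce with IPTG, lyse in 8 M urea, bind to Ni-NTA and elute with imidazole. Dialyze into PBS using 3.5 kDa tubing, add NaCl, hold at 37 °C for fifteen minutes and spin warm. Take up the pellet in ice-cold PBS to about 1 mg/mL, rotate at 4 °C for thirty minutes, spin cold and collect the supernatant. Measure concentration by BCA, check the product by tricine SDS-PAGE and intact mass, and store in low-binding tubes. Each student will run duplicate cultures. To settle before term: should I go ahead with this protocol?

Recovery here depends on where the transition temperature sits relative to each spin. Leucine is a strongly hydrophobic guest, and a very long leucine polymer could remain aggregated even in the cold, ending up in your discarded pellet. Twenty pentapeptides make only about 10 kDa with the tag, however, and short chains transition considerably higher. That might put the transition near room temperature or somewhat below, but it describes aggregation on heating. Does the same temperature govern the way back? It need not. Once hydrophobic chains have shed water and packed together, they can remain stuck well below the point at which they assembled. A lag of fifteen degrees or so would use up most or all of your margin at 4 °C, so short length is no guarantee.

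Your protocol could encourage this by holding the material warm in salt, compacting it, and then offering only gentle rotation at 1 mg/mL. Any surviving aggregates would be discarded after the cold spin. The gel and mass of the supernatant would look fine, and duplicate cultures could share a low yield that gets blamed on expression. Labs differ in how readily they get such chains back into solution, so I cannot say how much you would lose.

I would revise the protocol to keep the warm step as brief as aggregation allows, and to bath sonicate the suspension on ice, starting with thirty minutes, before spinning cold. Check a small trial spin by running supernatant beside pellet, and hand the method to the students once little product remains in that pellet.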